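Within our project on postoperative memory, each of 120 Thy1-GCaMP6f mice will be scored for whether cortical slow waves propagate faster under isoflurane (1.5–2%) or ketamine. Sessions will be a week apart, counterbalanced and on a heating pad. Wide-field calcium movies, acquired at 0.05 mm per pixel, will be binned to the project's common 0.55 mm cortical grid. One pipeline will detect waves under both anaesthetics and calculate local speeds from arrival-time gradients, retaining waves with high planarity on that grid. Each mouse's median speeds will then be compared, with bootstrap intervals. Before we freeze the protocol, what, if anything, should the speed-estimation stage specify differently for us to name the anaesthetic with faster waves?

We have order and cooling reasonably covered by counterbalancing, the week's gap and the heating pad. GCaMP6f adds a lag, but a uniform lag drops out of an arrival-time gradient. Isoflurane dilates vessels, although the resulting optical changes are mostly slower than the calcium upstroke, so I would not redesign speed estimation around them.

The binning deserves more thought, because it does more than align maps and reduce noise. Each grid cell averages 121 pixels, erasing curvature, collisions and separate initiation sites within about half a millimetre. Since speed is the reciprocal of gradient magnitude, averaging delays that run in different directions can turn slow, intricate propagation into an apparently fast sweep. Our planarity filter would not protect us, because it sees the same smoothed data and could pass precisely those events.

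Would that cancel within each mouse? Only if both drugs produced similar spatial structure. At 1.5–2% isoflurane we can expect burst suppression, whereas ketamine tends to give more continuous slow oscillations. One pipeline could therefore inflate speeds unequally and retain different subsets of waves, possibly enough to change the ranking. Bootstrapping 120 mice would simply put a narrow interval around that bias.

We already acquire the detail we need. Native pixels are noisier, and neighbouring delays may be much shorter than a frame, so simple pixel differences would mislead us too. Fitting interpolated arrival times over small neighbourhoods handles this, while repeating the calculation at coarser scales shows whether the ranking depends on resolution.

We should estimate speeds and planarity from the 0.05 mm data using small local fits, keeping the common grid for reporting. We should also repeat the analysis at successive binnings up to 0.55 mm, naming a faster anaesthetic only if the paired difference keeps its sign and its interval excludes zero throughout. Unequal binning bias is a credible risk, though I cannot say that it would reverse our result.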